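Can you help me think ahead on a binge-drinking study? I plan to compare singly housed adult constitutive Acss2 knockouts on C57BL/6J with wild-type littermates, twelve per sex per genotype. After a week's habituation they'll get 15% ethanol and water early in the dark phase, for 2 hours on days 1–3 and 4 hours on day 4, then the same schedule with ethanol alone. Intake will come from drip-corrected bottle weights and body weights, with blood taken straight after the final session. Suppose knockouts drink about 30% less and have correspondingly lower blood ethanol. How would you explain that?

Let's start with what our measurements respond to. Bottle weight reports liquid removed, and blood ethanol reports what was absorbed minus what was cleared. Drip correction handles ordinary leakage, and the lower blood level independently supports less ethanol being swallowed.

Could altered clearance produce this picture without any change in the drive to drink? ACSS2 converts acetate to acetyl-CoA, downstream of the alcohol and aldehyde dehydrogenase steps. Acetaldehyde oxidation is effectively irreversible, so accumulating acetate should do little to ethanol removal, although indirect liver adaptations are possible. If clearance were faster, we would expect lower blood ethanol for the same intake, with normal or even increased drinking. If it were slow enough to curb drinking by 30%, we would expect high blood ethanol for the amount consumed. A corresponding fall in both fits neither well, and plotting blood ethanol against intake for each genotype will show any sizeable shift.

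Could the knockouts simply drink less of everything, or dislike the taste? Our two-bottle phase helps here. A general drinking deficit would lower water intake too, whereas preserved water intake with reduced ethanol preference points to ethanol itself. Taste remains possible, though this enzyme gives us no strong reason to expect it, and saccharin and quinine tests would address it.

We would read the result as a real reduction in voluntary binge-like drinking caused by losing Acss2, with blood ethanol lower because the mice drank less. The leading explanation is that ACSS2 lets neurons use ethanol-derived acetate for histone acetylation, supporting the gene expression and reward learning that sustain drinking. Because the knockout is lifelong and body-wide, that brain mechanism remains a hypothesis, with peripheral acetate effects or development as alternatives. Deleting Acss2 in the adult brain would test it, but your planned comparison is sound.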